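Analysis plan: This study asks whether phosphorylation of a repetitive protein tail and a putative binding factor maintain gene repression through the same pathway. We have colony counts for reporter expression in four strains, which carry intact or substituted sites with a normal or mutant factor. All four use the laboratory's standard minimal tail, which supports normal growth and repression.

These counts arise from strains that also lack repeats, making the nominal double a triple mutant. That extra change can convert epistasis into strong synergy while leaving both the control and the site-only phenotype unchanged.

We will therefore rebuild all four genotypes at native repeat number at the endogenous locus. Within each length, given negligible background and single-mutant frequencies a and b, we will compare the double with a + b − ab (independence) and max(a, b) (epistasis), reporting uncertainty across biological replicates. The native-length comparison will determine the pathway assignment.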